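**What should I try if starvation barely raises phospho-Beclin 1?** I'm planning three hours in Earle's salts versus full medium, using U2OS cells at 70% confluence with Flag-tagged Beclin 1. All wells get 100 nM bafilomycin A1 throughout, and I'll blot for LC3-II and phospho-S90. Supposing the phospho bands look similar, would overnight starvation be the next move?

**Best answer:** Look first at the reagent that all your living cells share. Something added to reveal a process can also drive it, leaving even the controls stimulated. Neuroscientists meet this with sensitive calcium indicators: strongly expressed in the mouse dentate gyrus, they make the neurons being watched more excitable, sometimes enough to cause seizures.

Bafilomycin is your indicator, and it happens to raise the signal you want to compare. With a high fed reference, a good starvation response can look feeble, sending you after harsher conditions you don't need.

At your dose and timing, bafilomycin induces S90 phosphorylation despite full nutrients, probably through reactive oxygen species. Keep the three-hour starvation and add drug-free wells in both media. Calculate phospho-S90 over total Beclin 1, then starved over fed, from those wells only. Separately, pretreat fed cells with 5 mM N-acetylcysteine for an hour, with and without bafilomycin. Loss of the drug-induced band would support the oxidative explanation.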